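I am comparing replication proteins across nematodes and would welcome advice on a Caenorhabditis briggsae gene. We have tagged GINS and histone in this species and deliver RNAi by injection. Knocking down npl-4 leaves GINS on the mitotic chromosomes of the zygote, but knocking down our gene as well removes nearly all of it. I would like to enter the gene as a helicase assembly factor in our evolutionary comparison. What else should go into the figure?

Images like yours arise at the end of a long chain. CMG is assembled, activated and used in replication, then stranded on chromatin because NPL-4 is missing. In C. elegans, interrupting either assembly or activation can erase that final signal. Inactive helicases may be less stable, though this is unproven. Your figure therefore needs a view of initiation itself.

First establish that C. briggsae also starts replicating on condensed chromosomes. Look for early EdU incorporation, and check that cdc-45 RNAi delays decondensation after meiosis II. Otherwise, this readout may not transfer.

Then knock down your gene alone and record the maternal chromosomes from the end of meiosis II until they disperse. Measure their GINS intensity relative to the nucleoplasm, calibrating against untreated embryos, cdc-45 RNAi and, if available, an mcm-10 deletion to delay activation.

Lingering condensed chromosomes without GINS support your assembly label, as long as licensing and nuclear GINS are intact. Lingering chromosomes that hold GINS point to activation, in which case you should verify that they also carry CDC-45.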